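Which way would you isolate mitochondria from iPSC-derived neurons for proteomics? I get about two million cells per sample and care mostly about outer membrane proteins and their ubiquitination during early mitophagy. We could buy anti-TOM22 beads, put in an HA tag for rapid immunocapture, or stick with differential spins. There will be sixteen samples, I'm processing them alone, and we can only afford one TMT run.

I'd stick with differential spins. With two million neurons and one TMT run, yield and consistency matter more than purity, and you can pick out known outer membrane proteins afterwards with MitoCarta.

The tighter limit is ubiquitination. Expect at most a few tens of micrograms of crude mitochondria per sample, whereas diGly enrichment usually takes hundreds or more. You should see protein loss and perhaps some abundant sites, such as those on VDACs, but deep site coverage will need several times more cells.

- Work in four batches of four, with conditions balanced across batches and treatments staggered.

- Homogenize in 0.5 ml of cold 250 mM sucrose, 20 mM HEPES pH 7.4 and 1 mM EDTA, with protease and phosphatase inhibitors. Add fresh 50 mM chloroacetamide to inhibit deubiquitinases, avoiding iodoacetamide because its adducts can mimic diGly.

- Spin at 700 g for 10 minutes, rehomogenize and respin the pellet, then spin the pooled supernatants at 10,000 g for 15 minutes. Wash once and snap-freeze.

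- Digest all sixteen together using SP3 and label with TMTpro, checking labelling efficiency before pooling. If you scale up for diGly, enrich before labelling, because the tag blocks antibody recognition, and keep the flow-through for protein levels.

- Normalize to matrix and inner membrane proteins, which should change little this early.

HA capture is the better choice if you need to show that shared proteins are really mitochondrial and can spare a couple of months to make the line and check expression after differentiation. Anti-TOM22 beads are my fallback if the pellets prove too dirty, but Parkin ubiquitinates the TOM complex, so check that treated and untreated mitochondria are captured equally.

Before committing, take a spare treated and untreated pair through the prep, measure yield, and blot for pSer65 ubiquitin and MFN2. Check pellet and supernatant for MARCH5 too, since it can detach during fractionation, possibly because p97 keeps extracting it after lysis. If it's being lost, test 10 µM of the p97 inhibitor NMS-873 in the homogenization buffer only, though its benefit is unproven. Add a short label-free run if you can. If sites are scarce, spend the TMT run on protein abundance and test your main candidates by TUBE pull-down and blotting.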